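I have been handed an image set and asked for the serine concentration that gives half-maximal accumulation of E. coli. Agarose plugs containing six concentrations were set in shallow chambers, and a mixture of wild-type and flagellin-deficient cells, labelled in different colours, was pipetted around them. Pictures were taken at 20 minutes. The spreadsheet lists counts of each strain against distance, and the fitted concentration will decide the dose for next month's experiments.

The usual response measure would be wild-type counts over non-swimmer counts beside the plug, but that denominator may be almost zero at every dose. Loading probably leaves stagnant, cell-free liquid against the gel. With t = w²/(2D), an illustrative 50 µm layer takes nearly two hours to cross at a non-swimmer's D of 0.2 µm²/s, while swimmers need seconds. A few stray reference cells could therefore dictate my whole curve.

I will first plot the non-swimmers in 10 µm bands from the actual gel edge, looking for a gap followed by a plateau. Since the mechanism is unproven, I also want to see whether the gap appears immediately around plain buffer plugs.

Most importantly, I need wild-type cells around buffer plugs at 20 minutes, even if that means new imaging. I will divide every profile by its distant plateau, then calculate E = serine profile/buffer profile over one fixed window near the edge. A swimming mutant lacking the serine receptor Tsr should show no appreciable accumulation around serine. Only then will I fit E − 1 against plug concentration.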